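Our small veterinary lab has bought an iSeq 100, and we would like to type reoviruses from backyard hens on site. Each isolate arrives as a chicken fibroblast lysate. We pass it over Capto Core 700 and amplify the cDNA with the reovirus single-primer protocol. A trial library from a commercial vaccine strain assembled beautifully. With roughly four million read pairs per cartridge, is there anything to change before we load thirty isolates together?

Yes, make host rRNA removal a fixed step ahead of cDNA synthesis. Bind DNA probes to the chicken 18S, 28S and mitochondrial transcripts in your extract, treat with RNase H, destroy leftover probes with DNase I, and finish with beads. Neither resin nor amplification excludes enough chicken RNA, so without this, 95% or more of your cartridge will typically go to nonviral reads. Vaccine strains adapted to culture can be misleadingly clean. With depletion, viral reads are usually the majority, though the evidence is thin. Map a few hen isolates before committing thirty.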